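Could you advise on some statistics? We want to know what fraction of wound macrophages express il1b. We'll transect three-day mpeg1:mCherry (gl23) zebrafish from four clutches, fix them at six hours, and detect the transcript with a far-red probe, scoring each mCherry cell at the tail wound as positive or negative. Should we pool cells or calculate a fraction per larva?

Start with your denominator, whose membership depends on a single marker. Such markers often extend to cells that nobody examined when calling them specific, and those cells bring their own traits into the result. People reprogramming rat fat stromal cells into myelin-forming cells meet this when the identity marker O4 appears on incompletely converted cells and inflates their yield.

Your extra cells are neutrophils, some of which express gl23. You would overcount macrophages and, since neutrophils can make il1b too, might assign their expression to the wrong lineage.

Cross to mpx:GFP (i114) first. With that pair, about 14% of labelled cells at six-hour tail wounds are double-positive, so don't borrow the reassuring 2% that applies to colour-swapped lines. Check that both reporters survive your staining, then score cells uniformly filled with red and green as neutrophils. Calculate the il1b fraction among the remaining red cells for each larva, and use those values as your replicates, allowing for clutch.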